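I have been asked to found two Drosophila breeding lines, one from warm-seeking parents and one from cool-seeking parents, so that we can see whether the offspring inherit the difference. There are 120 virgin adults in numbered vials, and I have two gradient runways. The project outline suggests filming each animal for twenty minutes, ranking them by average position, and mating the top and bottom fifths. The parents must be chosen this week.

A fly alone on a gradient reaches its preferred temperature in about three minutes, so one reading then tells me nearly what a long film would. That matters for my ranking, because preference climbs through the light period. Twenty-minute films would fill whole days, and I could end up choosing evening flies as warm parents and morning flies as cool ones. Weak inheritance might then merely reflect badly chosen parents.

I will test only during two fixed mid-afternoon hours. Each fly gets three undisturbed minutes on an equilibrated 18–30°C runway, after which I note the temperature at its position, return it to its vial and recheck the gradient. Allowing two minutes for handling, each runway takes 120 ÷ 5 = 24 flies. Two runways will finish the job in three afternoons.

Support for this timing is slim, so I will first compare 3, 10 and 20 minutes using about a dozen spare flies for each. I will also retest my candidates the next day to see whether their choices hold before pairing them.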